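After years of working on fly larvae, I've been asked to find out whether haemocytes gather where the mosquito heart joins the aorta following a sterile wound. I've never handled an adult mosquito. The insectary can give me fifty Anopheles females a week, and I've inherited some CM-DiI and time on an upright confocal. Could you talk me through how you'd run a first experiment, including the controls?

I'd compare wounded and unwounded females at one time point, counting through the cuticle of intact animals. The junction lies at the thorax-abdomen boundary, where dissection disrupts flight muscle, which then takes up CM-DiI and hides nearby haemocytes. Spend the first week practising injection and mounting.

- Use sugar-fed females aged 3 to 5 days, immobilised briefly on ice.
- Assign 15 to a sterile glass needle prick in the lateral thorax and 15 to chilling alone. Keep five undyed for autofluorescence, five for an E. coli injection as a positive control for aggregation around the abdominal heart valves (ostia), and ten as spares.
- After 4 hours, inject about 0.2 µl of 75 µM CM-DiI with 0.75 mM Hoechst in PBS into the opposite side. Mix it fresh, as it precipitates. Keep both punctures small and away from the junction.
- Allow 20 minutes at 27°C, then chill and restrain each female dorsal side up, wings aside, without squashing the thorax.
- Promptly collect 20x or 40x stacks at 1 to 2 µm steps. Deep cells and those under dark cuticle may be missed.
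- Only then inject 16% formaldehyde, wait 10 minutes and remove the ventral body wall and gut to see the ostia. Green phalloidin helps identify the vessel, but skip detergent.

Count nucleated red cells blind in a fixed volume at the junction, and around the abdominal ostia for comparison. Dye injection is itself a wound, so keep that interval identical. Repeat with three cohorts, treating each mosquito as one observation, and try 1 and 24 hours before accepting a negative result.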